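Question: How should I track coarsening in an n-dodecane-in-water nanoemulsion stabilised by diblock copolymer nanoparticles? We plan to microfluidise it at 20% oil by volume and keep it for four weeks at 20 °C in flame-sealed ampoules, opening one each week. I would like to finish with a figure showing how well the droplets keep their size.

Best answer: Evaporation is the usual fear in a month of storage, but sealed ampoules take care of that. Think instead about how you will describe a whole population at each time point. Any method that measures all its members together and returns one average can give the same answer for quite different populations.

The obvious choice here, the z-average from dynamic light scattering (DLS), is such a number. In these emulsions it can stay nearly flat for four weeks while the droplets grow, spread in size or form a second population. Why it misses this is unresolved, but your figure could make a coarsening sample look stable.

Judge stability from the whole distribution, using analytical centrifugation, which separates droplets by size before detecting them. Run fresh and weekly samples, starting with 1% v/v droplets in 2 mm cells and speeds stepped from 500 to 4000 rpm. For your figure, overlay the volume-weighted cumulative distributions. Report the mean, the standard deviation and any coarse tail or second population, and compare each change with the scatter between replicates. Watch the width most closely, since it may show ageing more clearly than the mean.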